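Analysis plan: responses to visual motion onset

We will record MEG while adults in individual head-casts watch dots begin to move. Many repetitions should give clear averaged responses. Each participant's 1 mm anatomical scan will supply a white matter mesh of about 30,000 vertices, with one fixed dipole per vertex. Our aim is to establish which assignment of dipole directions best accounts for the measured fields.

These sources sit on the white surface, where full-resolution or patch-averaged normals would shift orientations only about 10°, beneath MEG's resolution of roughly 15°. We therefore expect gains only from a larger change, and will use white-to-pial link vectors, about 25° from the normals. Retaining identical vertices on both surfaces during decimation, we will compute (p − w)/‖p − w‖ from paired pial and white positions and regenerate lead fields. Because prior support is slight, improvement will require free energy exceeding the decimated-normal model's by more than 3.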